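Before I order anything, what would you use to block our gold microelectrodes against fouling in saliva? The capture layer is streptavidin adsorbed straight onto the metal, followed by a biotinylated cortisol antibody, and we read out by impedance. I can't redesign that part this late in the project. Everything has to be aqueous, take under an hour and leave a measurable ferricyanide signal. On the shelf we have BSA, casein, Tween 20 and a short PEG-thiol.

I'd use BSA, with a little Tween 20 in the washes, so you shouldn't need to order anything. BSA covers the gaps between streptavidin molecules and usually leaves enough access for ferricyanide. PEG-thiol can displace streptavidin that is only adsorbed, while casein tends to insulate more and can carry biotin.

1. After binding the antibody, rinse with PBS and record a spectrum.
2. Apply filtered 1% BSA in PBS for 30 minutes at room temperature, without letting the electrodes dry.
3. Rinse briefly with 0.01 to 0.05% Tween 20 in PBS, then thoroughly with PBS. Avoid long detergent soaks, which can lift adsorbed protein.
4. Equilibrate in PBS for ten minutes, then measure in 5 mM each of ferricyanide and ferrocyanide, at open circuit with a 5 to 10 mV amplitude. Check that consecutive spectra agree within a few percent.

If the charge transfer resistance becomes too large to fit, drop to 0.1% BSA for 15 minutes. Keep exposure to the redox solution short, since it slowly etches gold and causes drift.

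Sample preparation will probably help as much as the blocker. Freeze and thaw the saliva, spin at about 10,000 g for ten minutes to remove mucin aggregates, and dilute two to fivefold if sensitivity allows. Leave BSA out of the diluent because albumin binds cortisol.

To check the block, compare cortisol-depleted saliva with and without a spike, using three electrodes each. Ordinary saliva already contains cortisol, so if you can't deplete it, use electrodes with an irrelevant biotinylated antibody, or no antibody, to estimate fouling. You want that background well below the response to your lowest standard.

If it is still too high, try 0.1% casein for 15 to 20 minutes, after the antibody so that biotin can't compete. Keep PEG-thiol as the last resort, starting around 10 µM for ten minutes before the BSA, and adopt it only if the cortisol response survives.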